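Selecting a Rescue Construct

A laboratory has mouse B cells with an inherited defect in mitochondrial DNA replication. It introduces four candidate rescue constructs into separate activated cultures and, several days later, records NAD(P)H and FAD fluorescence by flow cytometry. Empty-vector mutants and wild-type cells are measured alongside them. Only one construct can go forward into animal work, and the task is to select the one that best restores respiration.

Choosing the highest FAD/(NAD(P)H+FAD) could advance a construct that does nothing. Sudden respiratory inhibition lowers this ratio because NADH accumulates, but a lasting defect can raise it. Normal B cells gain NAD(P)H upon activation, whereas these mutants may miss nearly all of that gain while retaining similar or higher FAD. Successful rescue may therefore lower the ratio. Evaluate the candidates as follows.

1. Prepare resting and activated cells of both genotypes to establish the normal gain. Match subsets by surface markers, and include unrecombined cells from the same culture where available.

2. Hold aliquots for 45–60 minutes in media with and without glucose. Keep the acquisition temperature constant.

3. Excite at 355 nm, and collect NAD(P)H at 450/50 and FAD at 560/40. Verify that antibodies and vector reporters affect neither channel. Report both medians and their calculated ratio.

4. Take a baseline, add oligomycin titrated around 10 µM, and read to a plateau. This is the most informative step, because NAD(P)H rises in respiring cells and hardly moves in deficient ones.

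5. Give a separate starved aliquot 10 mM glucose. Increased NAD(P)H with a reduced ratio demonstrates glucose use. Uncorrected mutants may respond strongly, so this does not establish rescue.

6. Follow oligomycin with about 5 µM FCCP, which should undo the rise in controls. If rotenone and antimycin A follow at 1 µM each, read repeatedly, since mutants can briefly overshoot.

7. Shortlist constructs that restore both the activation gain and the oligomycin response, and choose among them by oxygen consumption. The ratio cannot supply that ranking.

Evidence for the reversal is limited and varies among laboratories, so check its direction and size in the empty-vector and wild-type samples first. Any claim that a construct replenishes the NADH pool requires a biochemical assay, because intensity separates neither NADH from NADPH nor pool size from oxidation state.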